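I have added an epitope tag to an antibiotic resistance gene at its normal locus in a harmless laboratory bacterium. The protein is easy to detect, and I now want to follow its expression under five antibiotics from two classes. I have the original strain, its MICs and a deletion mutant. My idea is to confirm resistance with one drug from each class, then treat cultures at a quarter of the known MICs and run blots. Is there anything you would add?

Checking one representative per class is the usual economy, but drugs that share a binding site need not respond alike to tagging. Resistance can be intact for one and roughly eightfold lower for its analogue, making your planned dose enough to stop growth. How often this happens is unknown, so check all five.

Test the original, tagged and deletion strains side by side, in twofold steps from the deletion's MIC to twice the original's. If wells are scarce, tailor each strain's range and keep every drug.

For each antibiotic, divide the original MIC by the tagged MIC to get the loss, and the tagged MIC by the deletion MIC to get the protection remaining. Believe a twofold difference only if it repeats.

Some loss is acceptable for following expression, provided protection is clear on all five drugs. Retag if the strain approaches the deletion.

Then build each dose series from the tagged strain's own MIC, recording growth alongside the blots. Report the losses, and use the tagged strain as the control for any mutants derived from it.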